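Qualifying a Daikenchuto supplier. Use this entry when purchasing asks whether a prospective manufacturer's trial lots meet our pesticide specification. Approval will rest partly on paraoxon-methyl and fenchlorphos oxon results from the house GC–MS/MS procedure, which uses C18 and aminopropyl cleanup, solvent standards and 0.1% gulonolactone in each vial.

1. Spike final blank extract and solvent at the limit, both with protectant, because house calibration misses about half of each oxon.
2. After the usual wait, inject alternating triplicates to balance drift. Deduct unspiked extract signal.
3. Below 70% of solvent response, try standard addition or calibrants in blank extract, equalizing standing times for comparability.
4. Since neither is yet proven here, demand 70–120% recovery and at most 20% relative standard deviation from independent pre-extraction spikes across the range.
5. Approve suppliers only on verified results, so that underestimates cannot qualify them.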